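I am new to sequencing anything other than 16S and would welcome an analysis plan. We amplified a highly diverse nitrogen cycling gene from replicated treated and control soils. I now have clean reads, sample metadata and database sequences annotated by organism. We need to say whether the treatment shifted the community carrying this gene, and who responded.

Start by comparing the references' protein tree with their taxonomy. If they agree, ordinary lineages should suffice. If clades mix phyla, classifier votes will fragment, potentially leaving many OTUs named only Bacteria. In that case, give each gene copy a published clade, or define well-supported ones, and prepend it at every level from domain to genus. Classify, then report clade alongside the lowest supported rank. Use OptiClust, initially at 97%, because greedy clustering can sacrifice resolution and treatment signal. Benefits are not guaranteed, so compare prefixed and plain labels on held-out sequences.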